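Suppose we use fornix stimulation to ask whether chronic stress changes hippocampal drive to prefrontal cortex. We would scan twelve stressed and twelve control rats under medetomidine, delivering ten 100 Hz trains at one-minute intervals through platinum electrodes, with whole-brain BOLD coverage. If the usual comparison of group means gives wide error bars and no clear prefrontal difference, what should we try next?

Best answer: Start with what those error bars contain. A group mean treats all variation as scatter around one typical response. If identical input sends individuals down two different paths, the gap between the paths gets counted as noise, and a real effect can disappear in it.

Such a fork is known in your preparation. The opening train leaves the hippocampal signal elevated in roughly half of sessions, probably because it sets off afterdischarges. Those sessions have larger late hippocampal responses, while their prefrontal activation can be weaker. Each of your groups would probably hold both kinds, so you could dismiss a real effect of stress.

I would go back to the hippocampal traces before ordering more rats. Normalize them to the initial baseline, avoiding filters that remove sustained elevations. With group identities hidden, look for two clusters in first-response recovery time, and put the cutoff between them. If there is only one cluster, don't force a split.

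Carry each session's hippocampal label over to its prefrontal data, average trains five to ten per rat, and compare stressed with control animals within a class. The spread should shrink if mixing was responsible, though you will have only about six rats per group in each class. Because stress could itself shift rats between classes, show the counts and the pooled result alongside.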